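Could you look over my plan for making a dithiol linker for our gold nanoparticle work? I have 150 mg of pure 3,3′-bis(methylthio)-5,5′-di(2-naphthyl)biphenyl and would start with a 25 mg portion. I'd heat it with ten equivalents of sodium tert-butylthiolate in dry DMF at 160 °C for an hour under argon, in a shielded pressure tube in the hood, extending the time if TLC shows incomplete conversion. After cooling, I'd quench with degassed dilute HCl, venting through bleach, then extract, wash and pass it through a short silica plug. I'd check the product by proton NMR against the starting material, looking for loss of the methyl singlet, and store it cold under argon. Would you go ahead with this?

The chemistry suits your substrate. tert-Butylthiolate attacks the methyl carbon and releases the more stable arenethiolate, and the biphenyl and naphthyl units offer nothing likely to suffer at 160 °C. Your 25 mg is about 50 µmol, so ten equivalents is roughly 56 mg of reagent, or five per methyl group, which leaves some margin for a partly aged bottle.

The likeliest shortfall is stalling after one demethylation, since the second must occur on a molecule that is already an anion. However, the sulfurs sit on different rings, each meta to the biaryl bond, so I would expect little electronic penalty. Poor solubility is also unlikely to persist in hot DMF as the salts form. Any monomethyl intermediate would retain a singlet near 2.5 ppm, and you already allow for longer heating.

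Oxidation deserves a thought because a disulfide would also lack the methyl signal. But the vulnerable thiolate stays under argon until it meets degassed acid, and neutral arenethiols usually tolerate a prompt extraction and short silica plug. Oligomeric disulfides would tend to show up as insoluble material or broadened aromatic signals. The spectrum you already plan should also show the SH resonance, near 3.5 ppm in deuterochloroform, so substantial oxidation is unlikely to pass for success. Leftover tert-butyl thiol and its methyl sulfide could compete for gold, but both are volatile and would be conspicuous as tert-butyl singlets. The shield, cooling before opening and bleach trap address the pressure and odour.

Yes, I would go ahead as written. The trial commits only a sixth of your material, and the plausible failures should all be visible in the TLC and NMR you have planned.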